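A control that pushes a measurement in the same direction as the treatment conceals the treatment's effect.

In gene-silencing screens, an RNA chosen to target nothing sometimes lowers the reporter's output, possibly by accidentally silencing a host gene. Test RNAs that lower it just as far are then scored as leaving it alone.

In certain leukaemia lines, the control compound PIR3.5 is, inexplicably, deadlier than the inhibitor that it accompanies. Subtracting that death as background would erase the inhibitor's effect, or even reverse it. The biology differs, but the arithmetic is shared.

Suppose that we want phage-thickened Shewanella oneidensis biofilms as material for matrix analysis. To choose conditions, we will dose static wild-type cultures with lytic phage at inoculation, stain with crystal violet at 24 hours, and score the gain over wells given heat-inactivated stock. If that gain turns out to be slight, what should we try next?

Before changing the dose, question the reference. Heated stock stands where the control RNA and compound stood, and it can build up biofilm by itself. A slight gain could therefore mean that both stocks work, and we would be discarding good conditions. The cause is unknown and not every lab sees the effect, so test for it as follows.

1. Seed 200 µL per well at an OD600 of 0.15.
2. Immediately add 10 µL of live stock (about 10^6 PFU), equally diluted heated stock or plain medium.
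3. Stain at 24 hours and subtract blanks.
4. Within each independent experiment, divide both stock means by the plain-medium mean.
5. Record heated stock as a separate treatment. A ratio clearly above one means that the old baseline was understating the gain.
6. Choose conditions by the ratio of live stock to plain medium.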